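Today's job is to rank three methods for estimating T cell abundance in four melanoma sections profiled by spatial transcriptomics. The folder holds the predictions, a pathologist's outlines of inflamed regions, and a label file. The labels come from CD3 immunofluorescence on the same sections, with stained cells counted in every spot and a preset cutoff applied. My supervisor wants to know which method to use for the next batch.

The usual approach scores predictions directly against the labels, which misleads when "negative" only means that nobody drew there. An overlooked infiltrate then counts against whichever method finds it. Here, though, CD3 was counted in every spot, so each negative rests on a measurement, and gaps in the outlines cannot reach my labels. There is no call for a second reader to regrade disagreements. I will compute AUROC and average precision against the label file for each section, rank the three methods, and report how consistent the order is across sections.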